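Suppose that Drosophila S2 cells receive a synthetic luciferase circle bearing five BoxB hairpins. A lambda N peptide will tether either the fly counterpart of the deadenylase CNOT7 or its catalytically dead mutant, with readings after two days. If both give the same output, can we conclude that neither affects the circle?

The comparison treats loss of catalysis as loss of all activity. Yet a protein anchored to RNA may repress with its active site disabled, probably through partners that it attracts. Both fly proteins could thus be silencing the circle, and their agreement would hide it.

In mammalian cells, tethered CNOT7 or DCP1A can remove over 90% of a synthetic circle's output, although it has no tail or cap. The circle-decay factor YTHDF2 removes roughly 40% on plasmid-derived circles. Inactive CNOT7 still represses, whereas the decapping enzyme DCP2 does not in plasmid assays.

For flies this is only a suspicion, so measure it. Add a neutral lambda N fusion as the baseline, normalise to a hairpin-free circle, and repeat with a target lacking BoxB sites. If both proteins repress, both should fall below that baseline only when the hairpins are present.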